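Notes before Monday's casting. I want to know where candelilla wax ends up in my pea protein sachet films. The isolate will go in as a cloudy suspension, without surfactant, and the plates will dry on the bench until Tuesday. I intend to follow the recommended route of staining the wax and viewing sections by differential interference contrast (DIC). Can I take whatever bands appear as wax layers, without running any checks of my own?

The cloudy suspension matters, because undissolved protein can settle during a slow dry. A bottom band could be wax-rich, but it could also be protein sediment carrying some wax. Counting bands will not tell me which I have.

Sections are still the right choice. Pea protein films with candelilla wax show three layers this way while looking unlayered by fracture SEM, and some wax probably does travel to the air side. Why the methods disagree is unsettled: SEM may mostly be showing relief, or the optical procedure may add bands at cut edges. So I need the whole procedure, including its checks, before I alter any part.

First, I will put Sudan Red III into the wax before emulsifying. From the same protein batch I will cast a film with no lipid, which will show me what protein and cutting produce by themselves.

Second, I will mark each air side before peeling, cut both films the same way, and compare them by DIC at 200×.

Third, I will look at the color in bright field. This is the step that my interpretation depends on most. I must use evenly thick sections, since a thicker edge could look redder just by holding more material. A band redder than the core suggests lipid enrichment. If it is no redder, and particularly if the control has it too, I will read it as pointing to settled protein or an edge effect.

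Fourth, I will take SEM images of several areas on each face, against the control. I am looking for porous patches on top at 1000× and irregular particles underneath at 2500×. These can back up the sections, though texture alone cannot identify wax.

I will write "probably enriched" for any face with a redder band, and "dispersed" only for even stain with neither face looking coated. The control goes on Monday's casting list.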